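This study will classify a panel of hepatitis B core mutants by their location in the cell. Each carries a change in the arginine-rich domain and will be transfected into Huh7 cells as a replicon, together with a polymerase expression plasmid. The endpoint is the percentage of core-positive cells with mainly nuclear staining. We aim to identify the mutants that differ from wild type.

These percentages arise from both the mutation and the transfection mix, since surplus polymerase plasmid reportedly weakens nuclear accumulation in Huh7 cells. We will therefore forgo maximal replication rescue, begin below one-fifth of the mutant plasmid's mass, and also test every construct without added polymerase. Because wild-type core can be substantially nuclear, especially early or when weakly expressed, its baseline will be measured at matching dose and time with the same antibody. Western blots will check for comparable expression. We will classify a mutant as cytoplasmic only if it remains so without added polymerase.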